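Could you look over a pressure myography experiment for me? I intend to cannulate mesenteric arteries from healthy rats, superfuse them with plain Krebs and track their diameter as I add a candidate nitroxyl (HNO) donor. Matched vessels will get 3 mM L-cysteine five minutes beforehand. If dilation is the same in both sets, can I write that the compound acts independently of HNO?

You could be dismissing a real donor. In chelator-free Krebs, your cysteine treatment misses even the known HNO donor Angeli's salt in healthy rat mesenteric arteries. It works with EDTA present, or in diabetic arteries.

Add EDTA to your superfusate, taking about 26 µM as an adjustable starting point. Check your pressurised preparation with full Angeli's salt curves, with and without cysteine. Accept a rightward shift or reduced maximal dilation as inhibition, which for your candidate would suggest HNO but not prove it. Claim independence only once that control works in the same buffer and group.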